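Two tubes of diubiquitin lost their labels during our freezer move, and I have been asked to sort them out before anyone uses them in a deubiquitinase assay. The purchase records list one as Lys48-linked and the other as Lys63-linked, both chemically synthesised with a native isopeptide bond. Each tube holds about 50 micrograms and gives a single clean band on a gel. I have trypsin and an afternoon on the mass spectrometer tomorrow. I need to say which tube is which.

I should first decide whether the attachment could be lost during preparation. That concern arises when ubiquitin is joined to cysteine, serine or threonine. Such conjugates can be identified after a routine gel digest if there is plenty of material, but thiols cleave thioesters, and heat and long alkaline incubations can erode esters. For those, I would run charged E2 standards and treat scarce samples gently.

Both of these dimers were built with an isopeptide bond to lysine. That is an amide, stable to boiling and to a night at pH 8, so there is no ester to protect. The ordinary procedure is right.

1. I will mark the tubes A and B, boil about 2 micrograms of each in sample buffer, and run them with an empty lane between them.
2. After Coomassie staining, I will cut out and destain the dimer bands. Ubiquitin has no cysteine, so alkylation is unnecessary.
3. I will digest tonight with trypsin in 50 mM ammonium bicarbonate at 37 °C. In the morning, I will extract with 50% acetonitrile and 5% formic acid, then dry and desalt the peptides.
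4. I will use our normal LC-MS/MS settings, with a blank between samples so that carryover cannot confuse the answer.
5. I will search for the 114.0429 Da diglycine remnant on lysine. Missed cleavages must be allowed, because trypsin generally skips the modified residue. A peptide of unmodified mass M should appear at m/z = (M + 114.0429 + 1.00728z)/z, and I will check charges two to four.
6. I will confirm each precursor mass and inspect the fragments that place the remnant on position 48 or 63.

Each tube should give one of the two linkage peptides and lack the other. Once I have seen that, I can relabel them and release them for the assay.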